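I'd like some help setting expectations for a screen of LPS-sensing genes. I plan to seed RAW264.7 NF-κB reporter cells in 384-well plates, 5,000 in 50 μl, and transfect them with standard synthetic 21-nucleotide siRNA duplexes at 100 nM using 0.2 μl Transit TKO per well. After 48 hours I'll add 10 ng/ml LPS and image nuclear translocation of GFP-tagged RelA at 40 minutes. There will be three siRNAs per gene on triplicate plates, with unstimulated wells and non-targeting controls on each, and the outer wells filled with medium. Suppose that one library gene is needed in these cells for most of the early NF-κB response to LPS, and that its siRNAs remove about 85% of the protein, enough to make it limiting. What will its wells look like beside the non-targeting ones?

Let's draw the two wells side by side. Both get the same reagent, siRNA concentration, growth time and LPS, so we need to ask whether anything besides the knockdown fails to cancel.

Macrophages can sense RNA, and because that depends partly on sequence, a non-targeting duplex isn't a perfect match. To mislead us, though, the siRNAs would have to drive RelA into the nucleus or induce LPS tolerance on a scale rivalling the knockdown. Standard 21-mers are generally weak triggers, we wait 48 hours, and three different sequences are unlikely to share that effect. The unstimulated wells also show whether baseline localisation is normal.

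We might also worry that 15% of the protein could carry a full signal, but we have stipulated that it is limiting. At 40 minutes we are reading the early response, before secreted cytokines have much chance to compensate.

So we expect the non-targeting wells to show bright nuclear GFP-RelA in most cells, while this gene's wells keep much of their RelA in the cytoplasm. Their nuclear-to-cytoplasmic ratio should fall clearly towards the unstimulated value for all three siRNAs, probably without reaching it, with some responding cells where knockdown was weaker.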